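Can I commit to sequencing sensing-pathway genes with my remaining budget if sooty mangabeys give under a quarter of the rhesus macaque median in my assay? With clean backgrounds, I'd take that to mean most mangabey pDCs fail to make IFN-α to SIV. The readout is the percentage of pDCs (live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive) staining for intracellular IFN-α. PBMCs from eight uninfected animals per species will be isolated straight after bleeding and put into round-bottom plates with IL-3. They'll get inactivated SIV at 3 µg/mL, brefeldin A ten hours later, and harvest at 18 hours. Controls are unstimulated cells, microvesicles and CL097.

With brefeldin A going in at ten hours, your stain mainly reports cells making IFN-α between hours ten and eighteen. Most of what they made earlier will have been secreted. That matters because pDCs can produce IFN-α in a burst over the first several hours and then shut down.

Picture the result you expect, with mangabeys below a quarter of the rhesus median. Their pDCs might have failed to sense SIV, but they might equally have responded early and stopped while the rhesus cells carried on. Both would give clean unstimulated and microvesicle wells, and the second would point towards how the response is switched off, so you could sequence the wrong genes. Similar percentages would be ambiguous too, since you might be comparing the tails of two very different peaks.

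CL097 doesn't settle this. A good mangabey signal would show that the antibody recognises their IFN-α and that their cells can respond, but a small soluble agonist need not follow the timing of a virus that must be taken up. It also acts quickly, so that control could itself have faded by ten hours. I am less concerned about handling, because fresh cells, IL-3 and a live gate limit the effect of pDC death. Using uninfected animals excludes exhaustion from chronic SIV, and eight per species protects against one odd donor.

Simply adding brefeldin at the start would be a poor remedy, as it can interfere with the trafficking and signalling needed for the response. Successive windows are safer.

Don't commit the money on the late window alone. Add parallel wells from the same bleeds, with the same controls, blocked from two to six hours and from six to ten. If mangabeys stay low in every window while responding to CL097, go ahead with sequencing, describing the finding as far fewer responding pDCs than in rhesus. If they respond well early, the failure interpretation is wrong and you should keep the budget. If CL097 never registers, resolve detection before spending it.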